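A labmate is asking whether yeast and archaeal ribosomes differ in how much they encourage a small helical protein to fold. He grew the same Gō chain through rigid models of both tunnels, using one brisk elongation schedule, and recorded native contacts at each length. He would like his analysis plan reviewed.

Most people would subtract the two curves, trusting a shared schedule to cancel errors. However, residues arriving faster than the chain diffuses out can apparently pack together and inflate contacts, and the threshold probably varies with tunnel shape. A slower-clearing tunnel could then pass for one that promotes folding.

For each ribosome, he should lengthen the interval tenfold and compare mean contacts by length, with uncertainties from 30 to 50 independent runs. He should subtract only once further slowing changes neither curve. The effect is thinly documented, so its size needs measuring here.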